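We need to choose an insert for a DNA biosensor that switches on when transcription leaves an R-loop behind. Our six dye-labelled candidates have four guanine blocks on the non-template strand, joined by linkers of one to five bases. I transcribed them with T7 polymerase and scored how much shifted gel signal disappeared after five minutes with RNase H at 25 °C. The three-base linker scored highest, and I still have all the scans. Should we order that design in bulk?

Rerank the candidates before ordering. Your score combines how much R-loop forms with how easily it is digested. Short linkers favour stable G-quadruplexes whose R-loops can partly resist RNase H, so the single-base design could be your best and still score poorly.

1. Reopen the untreated lanes, imaged by direct dye excitation. Compute 100 × (sum of both R-loop bands) / total DNA signal, comparing equal transcription times.
2. List resistance separately, dividing the faster band's lane fraction after digestion by its fraction before. No single correction factor will repair the old scores.
3. Verify the leaders. Swapping GTP for 1 mM ITP plus 4 mM GMP should abolish both bands, whereas 7-deaza-GTP plus GMP should abolish just the slower.
4. Prepare quadruplex-only DNA in 100 mM KCl and 40% PEG-200, cooling from 95 °C at 1 °C per minute. Set aside bands that match it or persist with ITP.
5. Since evidence across labs is mixed, test several digestion times at 25 °C and 37 °C.

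Order the design with the highest verified total.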